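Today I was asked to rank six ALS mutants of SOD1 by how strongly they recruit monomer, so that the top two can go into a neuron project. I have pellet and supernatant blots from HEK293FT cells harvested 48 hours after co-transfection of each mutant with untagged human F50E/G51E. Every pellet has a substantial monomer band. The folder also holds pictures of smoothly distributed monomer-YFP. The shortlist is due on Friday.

Sorting those bands would be quick, but it assumes that the mutants put them there. This monomer folds almost normally in a tube, yet two days of overexpression in these cells makes it about as insoluble as A4V. I could get six strong bands with no recruitment at all. The pictures cannot settle it, since an absence of inclusions does not establish detergent solubility.

What I need first is untagged monomer without any mutant, matched for cells, expression, harvest and detergent. I will run wild type and A4V beside it and compute pellet divided by supernatant for all three. If the monomer sits near wild type, I can use the pellets.

More likely it will sit high. Subtracting that value will not rescue the ranking, because a co-expressed mutant can change the background itself. I would then request ratios with and without each mutant at 24 and 48 hours, and describe the differences as effects on solubility. On Friday I will explain that a recruitment shortlist needs these controls and probably independent evidence of association.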